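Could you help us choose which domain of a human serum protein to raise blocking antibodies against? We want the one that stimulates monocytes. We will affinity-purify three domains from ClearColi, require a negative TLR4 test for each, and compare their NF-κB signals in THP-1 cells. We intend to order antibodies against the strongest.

First compare each domain before and after polymyxin B resin, at matched concentrations, on THP-1 reporters with added TLR4, MD2 and CD14. Otherwise, contaminants could choose your antigen. ClearColi protein can strongly activate these cells despite testing TLR4-negative, and resin greatly reduces that activity. Don't substitute parental THP-1 reporters, which register it weakly even though they sense synthetic TLR2 ligands well.

The evidence covers just one protein and clone, so confirm on your monocytes. Mammalian expression avoids this background. If a domain stays active, order antibodies once its mammalian version also works.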